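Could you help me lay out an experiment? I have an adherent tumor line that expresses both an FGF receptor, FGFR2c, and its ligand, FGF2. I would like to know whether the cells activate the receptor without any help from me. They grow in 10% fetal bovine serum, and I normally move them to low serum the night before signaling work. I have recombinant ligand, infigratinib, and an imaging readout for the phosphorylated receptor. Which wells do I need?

Your most important wells are the ones that stay in 10% serum. Overnight starvation can suppress the cells' own FGF2 while sparing their response to added ligand, giving you a false negative with a perfect positive control. Support for this is narrow and other labs' results are mixed, since some FGF loops persist without serum. Check your line by running both conditions.

1. Grow the cells for about 48 hours, to 60–70% confluence. Wash, then give the main arm fresh 10% serum and the comparison arm 0.5% for 16 hours.
2. For the last 30 minutes, treat wells in each arm with vehicle, 10 ng/mL FGF2 plus vehicle, 300 nM infigratinib, or FGF2 plus infigratinib. Include 5 µg/mL heparan sulfate throughout.
3. In extra full-serum wells, compare overnight neutralizing anti-FGF2 with matched IgG. Start at 25 µg/mL and titrate, choosing a species your detection probes do not recognize.
4. Fix for 30 minutes in 4% paraformaldehyde. Run a proximity ligation assay with FGFR2 and phospho-FGFR antibodies, include single-antibody controls, and divide puncta by nuclei.
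5. Stain for FGF2 in wells from both arms that received no ligand.

High basal signal that the inhibitor removes, together with cellular FGF2, fits an autocrine loop. Added ligand may do little if activation is already near maximal. If starvation lowers both FGF2 and basal signal, and added ligand restores phosphorylation, suspect that starvation broke the loop. If FGF2 is preserved, you can use low serum for its cleaner background.

Serum may carry activators of its own, so see whether the signal survives a wash and a final 30 minutes in low serum. Neutralization will identify the ligand, and FGF2 knockdown will establish whether your cells supply it.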